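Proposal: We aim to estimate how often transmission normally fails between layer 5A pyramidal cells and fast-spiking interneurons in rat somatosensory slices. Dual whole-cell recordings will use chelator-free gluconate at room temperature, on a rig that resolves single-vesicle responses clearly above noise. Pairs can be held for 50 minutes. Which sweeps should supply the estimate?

Review: Small responses are easily miscounted as failures, but your resolution deals with that. My concern is that you seek a normal value from cells filled with an assay solution. Such solutions can alter the very rate being measured. Microbiologists meet this when a heavy dose of unlabelled metal, added to track isotope export, slows the isotope's departure, perhaps through inhibition or internal dilution.

Your exposed process is transmitter release, and pooling all sweeps would overstate its reliability. At this synapse, presynaptic dialysis apparently increases release without any chelator. Responses almost double within 20–30 minutes, paired-pulse ratio declines, and failures can fall by more than half.

Use the first ten minutes after pyramidal break-in, which are probably closest to normal, stimulating every 7–10 seconds. Report the final ten separately. Since even the corresponding layer 2/3 connection behaves differently and stays stable, confirm the source directly: exchange one partner at a time and see which newcomer restarts the drift.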